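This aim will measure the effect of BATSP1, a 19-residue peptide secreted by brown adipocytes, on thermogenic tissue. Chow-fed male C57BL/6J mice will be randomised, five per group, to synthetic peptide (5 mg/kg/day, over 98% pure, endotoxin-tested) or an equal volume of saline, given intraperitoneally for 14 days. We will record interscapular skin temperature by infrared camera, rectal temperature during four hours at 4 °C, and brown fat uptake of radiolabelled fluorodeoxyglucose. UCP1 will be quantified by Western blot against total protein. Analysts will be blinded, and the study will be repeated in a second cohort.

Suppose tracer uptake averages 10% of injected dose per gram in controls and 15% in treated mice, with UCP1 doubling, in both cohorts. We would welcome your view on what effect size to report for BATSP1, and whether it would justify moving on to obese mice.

Report a 50% increase in brown fat glucose uptake (10% to 15% of injected dose per gram, a difference of five percentage points) and a twofold increase in UCP1, both relative to saline. These results would justify moving on to obese mice.

Five mice per group is a small sample, but chance is a poor explanation when two different measures rise together and do so again in a second randomised, blinded cohort. Give confidence intervals from the individual animals, with cohort as a blocking factor. Saline injections match the handling stress, while the purity and endotoxin testing make a contaminant an unlikely cause. Normalising to total protein is appropriate for UCP1.

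Keep each figure attached to what it measures: the tracer reports glucose uptake and UCP1 reports thermogenic capacity, while the temperature recordings will indicate how these translate into warmth and cold tolerance. The obese study can then ask whether the same regimen alters energy expenditure, fat mass and glucose tolerance, with group sizes set for those endpoints.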